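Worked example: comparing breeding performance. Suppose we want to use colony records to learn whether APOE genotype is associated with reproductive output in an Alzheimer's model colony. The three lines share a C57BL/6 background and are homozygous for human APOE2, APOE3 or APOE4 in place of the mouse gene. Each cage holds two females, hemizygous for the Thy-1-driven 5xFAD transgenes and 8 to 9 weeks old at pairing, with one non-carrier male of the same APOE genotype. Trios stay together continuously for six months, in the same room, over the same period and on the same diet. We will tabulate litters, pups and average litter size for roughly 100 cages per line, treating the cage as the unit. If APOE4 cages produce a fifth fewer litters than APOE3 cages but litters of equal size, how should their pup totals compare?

Let's start with what we are counting. Pups per cage equals litters per cage multiplied by average litter size, provided that the average is total pups divided by total litters and that pups are counted at the same age throughout. Every cage has two females and six months of breeding, so the opportunity to reproduce is matched.

We might worry that the 5xFAD transgenes affect the mothers, since amyloid accumulates during this breeding window and could alter mating or maternal care. However, all three lines carry the transgenes in the same hemizygous state and start at the same age, so a shared cost would lower output in all of them. To create a gap, the transgenes would have to act differently with APOE4. That is possible, but it would still be an association with APOE genotype in this colony, which is what we asked about. It would limit extrapolation to mice without 5xFAD, while leaving the pup arithmetic untouched.

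We should also think about the trios, because two litters born close together can be recorded as one. Could that produce the apparent shortage of litters? If merging explained a fifth fewer litters, the recorded APOE4 litters would be about a quarter larger. We are told that they are the same size, so this would require a coincidental, offsetting fall in true litter size, which we have no reason to expect.

So we multiply 0.8 by 1 and expect APOE4 cages to produce about a fifth fewer pups than APOE3 cages. For illustration, ten litters of six give 60 pups per APOE3 cage, while eight litters of six give 48 per APOE4 cage, or about 6,000 against 4,800 across 100 cages each. The lower output comes from fewer recorded litters over the six months.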